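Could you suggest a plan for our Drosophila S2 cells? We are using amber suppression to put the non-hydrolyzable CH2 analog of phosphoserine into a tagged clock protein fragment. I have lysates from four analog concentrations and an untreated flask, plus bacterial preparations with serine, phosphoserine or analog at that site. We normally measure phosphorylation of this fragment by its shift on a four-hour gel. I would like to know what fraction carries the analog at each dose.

Most people would reuse the long Phos-tag run and look between the serine and phosphoserine bands, since the phosphonate's higher second pKa suggests weaker binding. However, the analog form can run far above both, and long runs can spread it into a haze that you would undercount.

Run shorter. Start with an 8% Phos-tag gel at 25 mA for 100–120 minutes, loading all three standards beside your lysates. Choose the shortest time that gives a compact, well-separated analog band, even though serine and phosphoserine still migrate together.

Blot the entire resolving gel. Find the high band that matches the analog standard and is missing from the untreated flask, then calculate upper / (upper + lower) for each dose. Include the wild-type fragment from S2 cells, because native phosphorylation may add bands. Check that the two bands merge on ordinary SDS-PAGE, and confirm the residue by tandem mass spectrometry.

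Evidence for this band order across proteins is thin, so let your standards settle the spacing.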